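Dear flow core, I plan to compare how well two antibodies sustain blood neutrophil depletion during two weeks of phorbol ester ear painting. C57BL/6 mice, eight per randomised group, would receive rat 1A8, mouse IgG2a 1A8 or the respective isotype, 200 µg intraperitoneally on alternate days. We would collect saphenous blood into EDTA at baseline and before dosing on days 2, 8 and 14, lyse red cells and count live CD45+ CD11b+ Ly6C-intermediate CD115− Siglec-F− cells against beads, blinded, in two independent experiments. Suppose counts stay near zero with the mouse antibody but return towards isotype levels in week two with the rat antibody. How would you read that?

Let's first ask whether near-zero counts could be a staining artefact. Injected 1A8 occupies Ly6G, so surviving neutrophils can disappear from a gate that relies on that marker. Our gate does not use Ly6G, so coated cells should remain visible. Counting against beads also prevents changes in other leukocytes from masquerading as depletion.

Could the returning cells be something else? Siglec-F excludes eosinophils, while CD115 and Ly6C together exclude most monocytes. CD115 can fall when blood sits warm, but EDTA helps limit shedding, and a handling problem should also put events into the gate in the mouse antibody group. Its near-zero counts argue against that explanation.

Next we consider the inflammation. Repeated phorbol ester painting can increase marrow output, including young neutrophils with less Ly6G. However, every group is painted, and each antibody has its own isotype comparison, so that pressure is part of the test. Sampling before dosing catches depletion when it is likely to be weakest, which suits a question about whether it is sustained.

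The timing has a plausible explanation. Over a week or so, mice can make antibodies against rat IgG that accelerate its clearance or neutralise it, whereas a mouse antibody presents much less foreign sequence. Mouse IgG2a also engages mouse Fc receptors more effectively than the rat IgG2a of conventional 1A8. These counts cannot separate those contributions, but we do not need to separate them to choose the better reagent. Nor do we need ear histology for a claim confined to blood.

I would go ahead as planned. We could be fairly confident that mouse IgG2a 1A8 sustains blood neutrophil depletion through day 14 under this regimen, while rat 1A8 loses effectiveness in week two. The risk of a gating artefact looks low, and an anti-rat response is the likely, though unproven, cause.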